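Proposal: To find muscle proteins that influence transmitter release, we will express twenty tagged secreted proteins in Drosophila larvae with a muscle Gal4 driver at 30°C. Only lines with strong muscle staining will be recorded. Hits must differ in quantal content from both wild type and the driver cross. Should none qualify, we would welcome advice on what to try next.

Review: Weak expression would be the usual worry, but your staining requirement covers that. I am more concerned that one reference includes the means of expression and the other omits it. An ingredient that acts on the preparation itself makes such references unequal. Calcium, for instance, can seem to regulate a transporter in lipid vesicles even with its calcium sensor removed, probably by stabilising the membrane.

Your driver may likewise move the baseline, and a protein that cancelled the shift would be scored as inactive.

Before adding lines, reanalyse. At 30°C, muscle Gal4 by itself can make quanta 35–40% smaller and quantal content about 50% greater, for reasons still unknown. A real loss of release can therefore land on the wild-type value. Measure this offset, then score every line against the driver cross, checking undriven transgenes against wild type. Rear recovered candidates again at 25°C and repeat the staining and recordings, since heat together with receptor impairment can abolish compensation.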